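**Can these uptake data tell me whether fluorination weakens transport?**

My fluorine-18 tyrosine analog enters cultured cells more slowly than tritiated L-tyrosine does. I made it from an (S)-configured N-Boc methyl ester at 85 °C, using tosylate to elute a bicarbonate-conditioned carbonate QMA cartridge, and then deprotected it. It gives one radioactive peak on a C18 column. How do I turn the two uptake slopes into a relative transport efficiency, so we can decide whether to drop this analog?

**Best answer**

Simply dividing the slopes could blame fluorine for a difference caused by the D enantiomer. Your tracer may be nearly half D, which C18 cannot distinguish from L and which cells may transport differently.

Boc methyl esters racemize readily during heated labeling. Tosylate hardly prevents this because it picks up base from the cartridge, and your bicarbonate step makes the eluate more basic than water rinsing would.

1. Confirm that a teicoplanin column separates the racemic amino acid, then measure your tracer's enantiomeric excess as 100 × (S − R)/(S + R). Check the precursor too, and put a standard of known excess through your deprotection.
2. If labeling caused a large loss, remake the tracer from an N-trityl tert-butyl ester. This is the change that counts most and can give essentially pure L. Boc with tert-butyl generally protects less completely.
3. Replace the bicarbonate treatment with a water rinse.
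4. Measure the new batch, since these protection trends are not firmly established across analogs.
5. Repeat the uptake assay, then divide the initial slopes, each normalized to added activity and cell protein.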